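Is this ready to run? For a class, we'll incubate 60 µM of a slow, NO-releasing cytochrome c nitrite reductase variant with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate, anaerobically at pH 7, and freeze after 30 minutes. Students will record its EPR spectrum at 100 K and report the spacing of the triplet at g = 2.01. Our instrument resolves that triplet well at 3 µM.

You have a complex that comes apart and only a small reserve with which to rebuild it. When such a reserve is spent, losses go unreplaced and many sites end up empty. With this enzyme, NO departs, turnover consumes the dye, and you can expect perhaps a third to a half of the full signal. That would mislead anyone who took the intensity for complete occupancy.

Your students, however, are measuring the distance between lines. That spacing comes from nitrogen hyperfine coupling within each five-coordinate nitrosyl, and is the same however many other molecules are empty. Even a third of 60 µM is 20 µM, comfortably above what your instrument needs.

Run it as written. Freeze anaerobically at 30 minutes, record at 100 K, and have them read the splitting directly from the triplet.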